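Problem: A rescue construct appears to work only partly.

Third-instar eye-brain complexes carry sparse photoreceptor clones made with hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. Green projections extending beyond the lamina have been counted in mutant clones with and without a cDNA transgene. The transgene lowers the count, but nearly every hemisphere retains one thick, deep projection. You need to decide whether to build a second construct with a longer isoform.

Likely cause: The remaining projection may be Bolwig's nerve. Expect this larval optic nerve to be green despite Tub-Gal80, whether or not clones exist. Counting everything green adds one false projection per hemisphere, which no construct can rescue.

Remedy: Rescore before cloning anything.

1. Image unshocked larvae of the complete genotype. They should show one bundle passing through the optic stalk into the brain. This confirms the pattern in your stock, which matters because the evidence for it is limited and qualitative.
2. Find and exclude that bundle in each experimental stack. It comes from near the mouth hooks, crosses the disc without having cell bodies there and ends in the larval optic neuropil.
3. Retain only axons traceable to green cell bodies in the disc.
4. Use nuclear Senseless to recognize R8 cells, whose axons normally pass the lamina.
5. Recalculate mistargeting identically for mutant, rescued and wild-type clones.

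If rescued clones now resemble wild type, these data give no reason to try another isoform. If an excess of traceable overshooting axons remains, incomplete rescue is worth pursuing.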